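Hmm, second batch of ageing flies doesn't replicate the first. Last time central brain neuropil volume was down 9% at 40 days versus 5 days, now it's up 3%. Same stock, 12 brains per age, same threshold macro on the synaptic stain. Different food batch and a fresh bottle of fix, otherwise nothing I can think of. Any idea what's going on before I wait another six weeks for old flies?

I'd suspect the staining and threshold first. Fresh fixative can change synaptic signal and antibody penetration, and a threshold macro turns brightness differences into volume differences. If the ages were processed on separate days, that alone could flip the result.

Your existing stacks can test this. Check voxel sizes and acquisition settings, then compare intensity, fading with depth and mask overlays across all four groups. Rerun with the threshold 10 to 20% higher and lower, and outline five or six brains per group by hand, blind to age. If the batches now agree, remeasure everything using anatomical boundaries.

Next is ordinary sampling variation. Plot every brain and test the age by batch interaction. With 10% variation between brains, 12 per group gives roughly eight percentage points of uncertainty either way on each age difference, so a small true decline could produce both results.

If the discrepancy survives, see which group moved. Different young controls suggest larval food, crowding, sex ratio or fixation shrinkage. If sex wasn't recorded, you can score it from good nc82 stacks after practising blind on brains of known sex, since males have a thicker dorsal protocerebral arch and a larger ring around the mushroom body peduncle. Head width in any spare flies helps separate rearing effects from shrinkage, and you can compare the fixatives on young siblings this week if the old bottle remains.

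Start two or three independent cohorts now as insurance, using one sex and controlled larval density. Stagger them so both ages are dissected, stained and imaged together, and treat the 9% decline as unconfirmed meanwhile.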